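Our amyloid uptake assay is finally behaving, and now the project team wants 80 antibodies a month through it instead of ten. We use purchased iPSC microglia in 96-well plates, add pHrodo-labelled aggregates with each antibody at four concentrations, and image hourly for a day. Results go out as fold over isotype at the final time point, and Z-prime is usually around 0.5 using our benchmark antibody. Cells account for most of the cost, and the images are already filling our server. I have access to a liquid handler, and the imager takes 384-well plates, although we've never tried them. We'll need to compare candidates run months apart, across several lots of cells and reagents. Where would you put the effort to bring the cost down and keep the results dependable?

I'd put most effort into moving to 384 wells and normalising to your benchmark. The first cuts cells per well about fourfold, and the second makes runs months apart comparable.

1. Pilot the smaller format. Start at your current density per area, probably 4,000 to 8,000 cells in 50 µL, and bracket it. Dispense gently, keep cells and aggregates mixed, and fill the perimeter with buffer. Check the handler's dead volume, which can swallow your savings.

2. Validate before switching. Run alternating benchmark and isotype wells on three days, then ten known antibodies in both formats. A Z-prime of 0.5 leaves little slack, so look for similar ranking and values consistently above about 0.4.

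3. Change the reported number. Use area under the curve of red intensity per cell, scaled so that same-plate vehicle (cells, aggregates and buffer) is zero and a fixed benchmark dose is 100%. Fold over isotype swings with its small denominator. Give every plate 12 to 16 wells each of vehicle, isotype and benchmark, a benchmark titration and a moderately active antibody to track drift independently. Require hits to beat both vehicle and dose-matched isotype, since a control that lowers uptake flatters inactive candidates. Control IgM may do this with myelin, and comparing isotype with vehicle will show whether yours does with amyloid.

4. Control the lots. Reserve large cell lots and freeze single-use aliquots of one labelled aggregate batch, since aggregate preparation can matter as much as the cells. Overlap old and new lots using five or six reference antibodies, changing one thing at a time, with acceptance limits set beforehand.

5. Screen in two stages. Eighty antibodies at four concentrations in duplicate take 640 wells, or three plates with controls. If historical data show that two concentrations find the same winners, halve that. Confirm hits with full curves on a separate thaw, and compare finalists side by side.

6. Image less. Subsample existing runs to see whether scans every three or four hours preserve rankings. Keep the analysis settings fixed and move raw images to archive storage.

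If the microglia dislike 384 wells, half-area 96-well plates still save about half. I'd start with the historical reanalysis this week, since it costs no cells.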